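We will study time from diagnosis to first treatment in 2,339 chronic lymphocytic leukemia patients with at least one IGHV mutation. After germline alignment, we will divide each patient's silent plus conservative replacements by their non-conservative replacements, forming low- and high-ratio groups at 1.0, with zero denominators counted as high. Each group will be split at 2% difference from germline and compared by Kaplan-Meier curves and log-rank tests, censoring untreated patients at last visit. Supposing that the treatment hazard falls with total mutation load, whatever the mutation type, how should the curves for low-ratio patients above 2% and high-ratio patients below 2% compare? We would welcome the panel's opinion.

Under your supposition, the curves respond only to how many mutations each group carries, so the useful exercise is to picture the groups with mutation type having no effect at all. A 2% difference corresponds to about six changes in the variable gene. Your high-ratio patients below that line carry roughly one to five mutations, while your low-ratio patients above it carry about six or more. The ranges essentially do not overlap.

One concern is that the ratio also carries information about count. Non-conservative changes are usually a minority, and they reach half the total by chance more easily when there are few mutations. Low-ratio patients above 2% will therefore tend to lie nearer the boundary than other mutated patients. Counting zero denominators as high also puts many patients with a single mutation in your other group. These effects influence the size of the gap, but reversing it would require the low-ratio group to have fewer mutations, which the 2% split prevents.

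The cutoff of 1.0 is also somewhat arbitrary. Moving it would change group sizes and shift their average loads, but every patient would stay on the same side of 2%. It could affect precision and comparisons within a category, but not the direction of this comparison.

You should expect the low-ratio patients above 2% to remain untreated longer, with a higher treatment-free curve and a longer median time to first treatment than the high-ratio patients below 2%. How clearly they separate will depend on how steeply hazard falls with load and how many events these subgroups contain. That ordering needs no contribution from mutation type. If the curves instead coincided, with narrow confidence intervals, or reversed, you would have reason to question the load-only supposition.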